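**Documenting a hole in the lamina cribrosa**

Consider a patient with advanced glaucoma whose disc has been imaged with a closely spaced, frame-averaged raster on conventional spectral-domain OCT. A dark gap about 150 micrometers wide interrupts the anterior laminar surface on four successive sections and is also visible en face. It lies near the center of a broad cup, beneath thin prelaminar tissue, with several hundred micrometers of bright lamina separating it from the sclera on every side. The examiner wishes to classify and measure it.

The position of a gap determines which checks it needs. At the laminar edge, birefringent scleral collagen can alter polarization enough for conventional OCT to show a false disinsertion, and such gaps call for polarization-independent imaging. This gap is central. Light reaching it crosses no sclera, and the border artifact has not been shown to imitate central holes. Standard grading of the existing scans is appropriate.

Begin by confirming that the surrounding lamina is clearly visible. Trace its anterior surface toward the gap from each side and mark where it ends. A weak signal throughout the region would make those endpoints unreliable, but here the neighboring tissue is bright.

Next, establish continuity. The interruption should occupy a consistent position from section to section. Its presence on four averaged B-scans makes random noise an unlikely explanation.

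Give the most care to shadowing, because the central retinal vessels pass through this part of the disc. Inspect the tissue directly above the gap in every section, and compare the location with a fundus image. A vascular shadow starts at the vessel and darkens the layers below it, whereas a hole starts at the lamina under normally lit tissue.

Then examine the en face view. A hole should form a bounded opening that is distinctly larger than the nearby pores. Make sure that it is not the channel occupied by the central vessel trunk.

Finally, measure its greatest width and visible depth, correcting lateral dimensions for ocular magnification, and compare them with the thresholds set in the grading protocol. Have another examiner review the finding independently.

If these checks are satisfied, report a central laminar hole, together with its position, its dimensions, and the device used. Retain the raster as the baseline for follow-up. No scan on a second instrument is required for this classification.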